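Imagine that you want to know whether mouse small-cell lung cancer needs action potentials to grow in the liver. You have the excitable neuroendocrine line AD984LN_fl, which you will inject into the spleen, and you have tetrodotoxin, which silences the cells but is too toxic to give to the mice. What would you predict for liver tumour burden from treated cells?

Nearly everyone's first idea is to treat the dish for 24 hours, rinse, inject and wait for less tumour. You get more. Perhaps firing rebounds, or perhaps rested cells survive injection better. Either way, the drug is gone while the tumours grow, so you are measuring the aftermath of a block. Leave tetrodotoxin on excitable cells of this cancer in culture, and colonies fall. So inhibit during growth, for example with an engineered inhibitory channel whose ligand the mice tolerate, and treat rinsed cells as a separate experiment.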